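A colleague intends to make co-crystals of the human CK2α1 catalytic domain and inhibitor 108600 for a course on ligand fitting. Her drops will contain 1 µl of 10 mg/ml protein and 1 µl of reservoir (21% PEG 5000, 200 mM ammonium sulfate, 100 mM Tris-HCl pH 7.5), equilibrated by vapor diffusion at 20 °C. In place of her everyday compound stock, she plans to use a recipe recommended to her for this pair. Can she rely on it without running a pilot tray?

Yes, provided the recipe is the one based on Cremophor EL. Her protein, compound, reservoir and temperature are exactly those for which it works, producing thin plates that diffract to high resolution with 108600 in the ATP site. An everyday DMSO stock looks fine in the tube, because the compound dissolves, but it leaves these drops heavily precipitated and without crystals.

Her copy should specify a solvent of 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, with the inhibitor dissolved in it at 10 mM. Each 2 µl drop then receives 0.2 µl, which brings the inhibitor to roughly 0.9 mM. She should include every component, since it remains unsettled which of them makes the difference.

A preliminary comparison of solvents would not change her choice. The omit map that confirms binding will come later, as it would for any ligand complex. The plan is approved, and she should set up the full tray with the Cremophor stock.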